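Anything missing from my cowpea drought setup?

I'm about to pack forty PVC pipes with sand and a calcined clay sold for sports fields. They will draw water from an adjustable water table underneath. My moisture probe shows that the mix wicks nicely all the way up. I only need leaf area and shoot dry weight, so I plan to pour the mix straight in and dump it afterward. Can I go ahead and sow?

**Best answer**

Put a polyethylene sleeve in each pipe first, including any border pipes. Leave the bottom open so the mix touches the wicking surface, then tap as you fill.

Sleeves look useful only for pulling out roots, but soybean in this kind of setup can grow stunted and shallow-rooted without them. If cowpea does likewise, even your well-watered shoot weights will be misleading.

The evidence is limited to one soybean system and the cause is unknown, so cowpea may behave differently. If you want to skip sleeves, first grow several lined and several bare pipes side by side, all well watered, and compare shoot mass and rooting depth.

Also, your probe only tells you that the clay moves water. A product can wick beautifully and still cause dead spots on leaves and early death. Raise some cowpeas to maturity in lined pipes of your exact mix, and switch products if those symptoms appear.

At the end of the real run, open a few controls to see how deep they rooted.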